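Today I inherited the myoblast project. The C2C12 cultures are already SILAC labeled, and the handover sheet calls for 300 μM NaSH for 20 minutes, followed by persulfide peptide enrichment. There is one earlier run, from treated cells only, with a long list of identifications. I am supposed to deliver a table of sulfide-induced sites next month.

That list is tempting, but untreated cells would give me plenty of identifications too. I have no evidence yet that this pulse does anything. Sulfide cannot modify a reduced thiol directly, and twenty minutes might leave practically every site where it started.

I shouldn't assume failure either. Some cells clearly gain total persulfidation after 1 to 24 hours with sulfide salts. Labs see different things and the reason hasn't been tested, so I need an answer from these myoblasts with our assay.

I'll start with two pilot pairs, fresh NaSH against vehicle and 200 μM Na₂S₄ for 30 minutes against vehicle. The polysulfide ought to raise most sites. I'll divide ratios by the median of non-cysteine input peptides, since centering the eluate would hide that rise.

If NaSH moves the distribution, I'll scale up to four replicates with label swaps. If nothing moves, I'll inspect reagents, enrichment, and normalization. If only Na₂S₄ moves it, I'll report no detectable induction by this pulse, check total persulfidation on a gel, and try other doses and longer exposures before promising a table.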